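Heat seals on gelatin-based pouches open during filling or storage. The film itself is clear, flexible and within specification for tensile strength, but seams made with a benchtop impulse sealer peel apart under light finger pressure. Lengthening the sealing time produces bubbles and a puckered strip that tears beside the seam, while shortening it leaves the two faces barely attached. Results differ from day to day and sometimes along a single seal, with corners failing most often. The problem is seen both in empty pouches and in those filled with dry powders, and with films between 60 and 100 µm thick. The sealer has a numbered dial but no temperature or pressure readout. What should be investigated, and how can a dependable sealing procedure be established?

Investigate film moisture first. Water lowers gelatin's softening temperature, so dry film barely fuses while damp film boils and blisters, which would explain the daily variation. Condition film for 48 hours at about 23 °C and 50% RH, then seal immediately. If the scatter shrinks compared with bench-stored film, moisture is the main cause.

Next comes uneven heat and pressure. The dial normally sets only pulse length, so longer settings run hotter, and the jaws warm with use. Weak spots that recur at the same jaw position call for a new element, PTFE cover or silicone pad. Corners suffer from folds and double heating, so keep them flat and away from the element ends. If one film face seals worse, check for release agent or exuded plasticiser.

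To establish a procedure, step through the dial for each thickness, making five seals per setting. Clamp with a fixed weight, hold closed for five seconds after the pulse so the seam sets, and wait 30 seconds between seals. Peel 25 mm strips the next day, following ASTM F88, and choose the middle of the strong, bubble-free range. Confirm on three days and with stored, filled pouches, since powders can contaminate seams and dry the film.

If no setting works, use a temperature-controlled sealer, exploring 90 to 130 °C for one second, or bond the seams with warm 10% gelatin solution.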